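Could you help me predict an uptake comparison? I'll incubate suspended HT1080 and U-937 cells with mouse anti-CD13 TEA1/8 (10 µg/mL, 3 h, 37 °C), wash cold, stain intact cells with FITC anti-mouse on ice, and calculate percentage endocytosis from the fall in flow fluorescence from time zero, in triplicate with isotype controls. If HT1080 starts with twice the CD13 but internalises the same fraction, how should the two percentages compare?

The signal begins with antibody binding surface CD13, and the first question is whether the richer cells could exhaust the supply. At 10 µg/mL there are about 4 × 10¹³ antibodies per mL. A rough allowance of a million cells per mL, each with up to a million sites, consumes only a few percent, so both lines should reach similar occupancy.

During the three hours, bound antibody can stay outside, enter the cell, recycle or leave on shed CD13, while newly surfaced CD13 can pick up more. The assay therefore measures net surface loss. Shedding or replenishment would have to differ substantially between the lines to separate their percentages, and a twofold difference in abundance implies no such difference. Cold washing then halts trafficking, and the secondary labels only antibody left outside. FITC never enters acidic endosomes, and subtracting the isotype signal removes background that would otherwise compress the dimmer line's percentage.

Each line is finally divided by its own antibody-bound time-zero signal, so starting abundance cancels. With an illustrative 50% uptake, HT1080 would fall from 200 to 100 units and U-937 from 100 to 50. The two percentages should be about equal, although HT1080 takes in twice as much per cell.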